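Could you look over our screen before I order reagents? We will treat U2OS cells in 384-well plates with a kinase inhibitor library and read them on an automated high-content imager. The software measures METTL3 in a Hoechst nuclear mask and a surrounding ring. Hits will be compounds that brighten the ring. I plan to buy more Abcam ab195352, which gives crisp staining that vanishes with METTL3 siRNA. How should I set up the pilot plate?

Order Proteintech 15073-1-AP instead. In immunofluorescence, ab195352 barely detects cytoplasmic METTL3, so your true hits could leave the ring unchanged. Your siRNA control establishes specificity, but cannot expose a pool the antibody never stained. Adjusting masks will not recover it.

On the pilot plate, titrate 15073-1-AP for the best separation of control and METTL3-depleted wells in both masks. Include WTAP depletion as a candidate positive control for relocation.

Fractionate matching dishes and blot for METTL3 and purity markers. Your remaining ab195352 is useful here, since it recognizes both pools on denaturing blots. If possible, also put tagged METTL3 into depleted cells and check that both stains move together after your plate fixation.

Start screening only when the ring brightens in a control whose cytoplasmic fraction gains METTL3. Subtract each compartment's background, divide nuclear by ring intensity per cell, and retain both values. Confirm hits by fractionation.

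Only one laboratory's work supports this antibody distinction, so run the pilot with the lot you will use for the screen.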